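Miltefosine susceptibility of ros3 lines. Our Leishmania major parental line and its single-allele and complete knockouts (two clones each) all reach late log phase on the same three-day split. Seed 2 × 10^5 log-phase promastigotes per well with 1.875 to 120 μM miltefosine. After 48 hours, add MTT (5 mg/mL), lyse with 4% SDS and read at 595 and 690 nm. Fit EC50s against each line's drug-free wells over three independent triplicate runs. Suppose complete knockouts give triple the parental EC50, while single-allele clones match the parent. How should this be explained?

Ros3 is the partner subunit of the miltefosine transporter, a flippase that moves the drug inward across the plasma membrane. Its loss should reduce uptake and raise the EC50, provided the assay treats the lines alike.

Unequal growth could distort a 48-hour endpoint, because normalising to drug-free wells corrects final yield but not the number of divisions during exposure. A threefold shift would need a substantial growth difference, however. These lines reach late log phase on the same split and are seeded at equal numbers in the same phase, leaving little room for one. Agreement between two knockout clones also argues against a clonal peculiarity.

The reagents could have effects of their own. Miltefosine binds serum albumin and plastic, but these losses are shared across lines and mainly affect absolute EC50s. It is also a detergent at high concentrations, which may limit the knockout's resistance but would not create it. MTT reports reducing activity, and any constant difference per cell cancels against each line's own controls. Altered membrane lipids should not matter to lysis by 4% SDS, which is added in large excess after colour development, and the 690 nm reading corrects for scatter. None of these offers a plausible threefold bias confined to the knockouts.

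The result is best explained as a real, roughly threefold loss of miltefosine susceptibility when ros3 is absent, most likely through reduced transporter-mediated uptake. The knockouts still die at higher doses because transporter-independent entry and direct membrane damage remain. One allele supplies enough Ros3 for parental susceptibility over 48 hours, so resistance behaves recessively in this assay, although initial uptake need not be fully normal. An add-back line and an uptake measurement would confirm the mechanism.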